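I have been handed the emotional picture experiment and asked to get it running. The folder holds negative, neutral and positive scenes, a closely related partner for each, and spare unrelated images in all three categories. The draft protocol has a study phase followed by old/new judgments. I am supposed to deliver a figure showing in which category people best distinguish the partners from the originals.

A quick plot of rejected partners would pass off forgetting as discrimination. I couldn't tell whether "new" meant that someone caught the difference or never retrieved the original, and my bars might even come out in reverse order.

So I need that distinction recorded at the keypress. I'll put "similar" alongside "old" and "new" and define it identically for everyone. Then I'll plot P(similar | partner) − P(similar | unrelated), computed per person with each category's own unrelated images. The "new" rates will get a separate panel, and I won't label them successes.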